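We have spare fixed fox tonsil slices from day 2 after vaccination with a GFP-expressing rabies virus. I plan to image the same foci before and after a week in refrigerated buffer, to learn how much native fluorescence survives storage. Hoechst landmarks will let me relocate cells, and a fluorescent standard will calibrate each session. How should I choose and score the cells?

Changing laser output is the obvious worry, and your standard covers it. Choosing cells by a signal that can fade also calls for thought, because when that signal represents something longer-lived, its loss is mistaken for loss of the thing itself. By day 2, some fox tonsil cells rich in viral nucleoprotein lack GFP, probably through faster loss of the reporter, so green counts understate infection.

That error requires GFP to be standing in for something else. In your experiment, fluorescence is itself the quantity wanted, and cells that start dark have none to lose.

Choose green cells across a range of brightness in the first images. Measure the same outlines a week later with identical, gentle settings, subtract background, and report the after-to-before intensity ratio for each slice.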